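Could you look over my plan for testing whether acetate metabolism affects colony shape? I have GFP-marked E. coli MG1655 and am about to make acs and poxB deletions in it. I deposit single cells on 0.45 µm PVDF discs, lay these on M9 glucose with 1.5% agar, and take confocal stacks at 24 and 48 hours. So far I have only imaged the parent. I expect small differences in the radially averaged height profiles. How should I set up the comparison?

Before making either mutant, delete the flagellin gene, fliC, from your marked parent. Hard agar does not immobilize cells sitting on a membrane. They can still move there, possibly in a thin liquid film, and the resulting asymmetric, variable colonies could bury your small differences.

1. Build both deletions in the ΔfliC background, and use that parent as the control. Leave flu and fimA intact. Reproducible shapes do not require removing these phase-variable adhesins, and removal could itself alter shape.
2. Confirm microscopically that founders are single and well separated, and pour a fixed agar volume, such as 8 mL per 35 mm dish.
3. Image the original strain beside ΔfliC at 24 hours. The benefit has only been judged from images in one setup, so check that your ΔfliC outlines are circular and that height profiles agree across directions.
4. Only then average radially and overlay independent replicates.
5. Compare closely age-matched colonies by local slope as well as height and diameter, since a mutant may differ only in curvature.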